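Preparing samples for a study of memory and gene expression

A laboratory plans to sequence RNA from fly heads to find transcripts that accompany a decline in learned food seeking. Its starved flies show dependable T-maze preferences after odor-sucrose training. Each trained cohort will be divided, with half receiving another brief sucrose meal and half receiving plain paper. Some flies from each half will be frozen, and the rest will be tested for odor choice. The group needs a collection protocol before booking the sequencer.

The usual choice would be to repeat the sugar step in the maze, but sucrose given there tends to leave learned approach intact. The sequencing could then describe a response to feeding in flies whose memory never weakened.

Give the meal in agar vials resembling the starvation housing. Add no odor, since even a novel one protects the memory. Three hours after training, place parallel groups on dried-sucrose paper or plain paper in these vials for five minutes, then return them to sugar-free agar. Freeze samples at the chosen time and test the remaining flies at six hours.

Calculate (rewarded-odor choices − other choices)/total, averaging reciprocal sets, for at least ten replicates per condition. Sequence only after confirming that controls remember and sucrose lowers the score, because support for the effect comes from a single laboratory. Ordinary food, or sucrose three hours before training, should leave the score unchanged.

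A maze-fed group is a useful additional control for transcripts induced by eating sugar. Interpret the remaining candidates as possible correlates of reduced memory expression, since a neural trace can persist.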